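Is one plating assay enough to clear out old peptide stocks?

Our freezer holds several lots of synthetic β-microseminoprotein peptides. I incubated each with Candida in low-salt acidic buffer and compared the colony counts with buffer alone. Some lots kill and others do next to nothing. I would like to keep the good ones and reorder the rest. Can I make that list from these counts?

Best answer: High counts arise from either damaged or inhibited peptide. These peptides can stop killing during storage, probably by binding trace calcium, which calcium-free buffer does not remove. Retest at pH 4 after premixing each lot with equimolar EDTA, say 25 µM each. Include EDTA alone, since it can inhibit fungi, and calculate percent killing as 100 × (1 − mixture colonies / EDTA-only colonies). Keep and label rescued lots. Reorder those that repeatedly fail, even with twofold EDTA, while known active peptide kills and matched EDTA alone does not.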